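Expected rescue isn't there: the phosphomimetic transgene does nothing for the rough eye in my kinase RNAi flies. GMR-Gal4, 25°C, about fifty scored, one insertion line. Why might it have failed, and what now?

My first suspect is poor expression from that single insertion. Blot heads or stain eye discs, and try two more lines or an attP insertion. If the transgene encodes the kinase itself, make it RNAi resistant.

Otherwise, the mimetic may not mimic phosphorylation, the kinase may have other important substrates, or the roughness may be off target. The most informative cross is to RNAi-resistant wild-type kinase. Rescue would point to the mimetic or other substrates, while failure calls for a second, nonoverlapping hairpin.

Alongside it, cross in wild-type and alanine versions, with UAS-lacZ to control for Gal4 dilution. Check the driver alone and with the mimetic, since either can roughen eyes and mask rescue. Fifty flies is plenty, but score one sex blind, and repeat at 18 to 22°C, where a milder phenotype may reveal partial rescue.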